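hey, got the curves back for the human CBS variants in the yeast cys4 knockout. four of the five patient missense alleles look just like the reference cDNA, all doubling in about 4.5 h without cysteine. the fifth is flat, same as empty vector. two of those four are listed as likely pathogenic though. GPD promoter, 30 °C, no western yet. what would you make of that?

Most likely the assay is working but is too forgiving. The GPD promoter probably makes far more CBS than yeast needs, and 30 °C helps unstable proteins fold, so partly impaired alleles can grow like the reference. I wouldn't count this as evidence that those two are benign.

I'd try these in order, with reference, empty vector and three transformants each:

- Lower the expression using a CEN plasmid with ADH1 or CYC1, aiming for a level where the reference just starts to slow.
- Compare 30 and 37 °C to expose folding defects. This needs no cloning, so start it now.
- Titrate pyridoxine down in B6-free medium, since the usual 400 µg/L can rescue responsive alleles. Yeast makes its own B6, so a clear effect may need a biosynthesis mutant.

Since 4.5 h is slow for yeast, include the wild-type parent and the knockout carrying yeast CYS4 in the same medium. Human CBS may simply rescue less well, but if CYS4 also falls far short, the host may be capping growth and hiding differences. In that case, remake the deletion in a healthy parent.

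Also check where the two substitutions sit and what supports their classification. Some pathogenic variants in the C-terminal regulatory domain retain high basal activity but lose their response to SAM, which yeast growth can miss. If they still look normal, assay extracts with and without SAM.

The fifth is probably a true loss of function, but sequence the whole plasmid and run the western on all five. No band suggests instability, while a normal band points to inactive protein. Adding I278T and a known mild allele would show what your assay can resolve.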